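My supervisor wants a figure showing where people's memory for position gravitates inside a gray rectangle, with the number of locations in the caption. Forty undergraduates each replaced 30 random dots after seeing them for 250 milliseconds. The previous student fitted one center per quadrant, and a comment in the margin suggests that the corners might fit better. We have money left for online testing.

Quadrants versus corners is a contest between two answers that both say four. From this fit alone, my caption would have to read, "The count was imposed and may be too low."

The money should go on transmission chains, where one person's answer is the next person's stimulus and faint shared pulls compound. I'll seed roughly 500 uniformly and plan on 20 different people per chain, adding more if the map keeps drifting. The rectangle will jump randomly on screen during a one-second delay. I'll also lengthen viewing to one second, because a quarter-second glimpse tends to give a simpler map.

The figure should be a density of final positions, made with Gaussian kernels 0.025 of image size wide. That lets edge ridges and weak neighboring peaks appear, which four points cannot do. I'll retain peaks that withstand halving the data and changing the kernel. I also need above-chance agreement in the direction of neighboring errors before calling a cluster attractive. The caption can then give a group count for that exposure and smoothing.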